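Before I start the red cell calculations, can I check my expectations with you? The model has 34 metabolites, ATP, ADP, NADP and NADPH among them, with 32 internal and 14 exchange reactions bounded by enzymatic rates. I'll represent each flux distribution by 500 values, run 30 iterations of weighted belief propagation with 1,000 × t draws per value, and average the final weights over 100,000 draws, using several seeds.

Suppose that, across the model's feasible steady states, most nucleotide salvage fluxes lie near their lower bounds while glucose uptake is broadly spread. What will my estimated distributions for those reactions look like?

Belief propagation treats each metabolite balance as a constraint and passes distributions between those constraints and the reactions they involve. Your weighted version represents the messages by samples, and the final weights estimate each flux's marginal over the feasible steady states. That is exact on a tree, apart from sampling error, because reactions sharing a metabolite become independent once it is removed.

Your network isn't a tree, so I'd first think about the cofactors. ATP and ADP appear together in several reactions, as do NADP and NADPH, making short loops in which the same information can be counted twice. That can make a distribution somewhat too narrow or shift its peak. Could it erase the contrast you describe? It would have to move most of the salvage weight away from the lower bounds, or squeeze glucose uptake into a spike.

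Neither seems likely. The flux bounds are imposed directly, and every local balance still enters the calculation. Salvage fluxes are small and tightly linked through their own intermediates, so raising one leaves less room for the others. The messages capture that sort of restriction, and counting it twice would tend to sharpen the pile-up. Glucose uptake can vary with glycolytic and pentose phosphate throughput, and the cofactor balances have several consuming reactions to take up the slack. I'd expect the loops to affect widths and tails more than the overall shapes.

The sampling effort also looks adequate. Five hundred values can resolve those shapes, you reach 30,000 draws per value by the last iteration, and the seeds will show how much noise remains.

So expect most salvage distributions to peak at or near their lower bounds and tail off towards higher flux, with glucose uptake spread broadly over much of its feasible range, and small wiggles between seeds. Go ahead as planned.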